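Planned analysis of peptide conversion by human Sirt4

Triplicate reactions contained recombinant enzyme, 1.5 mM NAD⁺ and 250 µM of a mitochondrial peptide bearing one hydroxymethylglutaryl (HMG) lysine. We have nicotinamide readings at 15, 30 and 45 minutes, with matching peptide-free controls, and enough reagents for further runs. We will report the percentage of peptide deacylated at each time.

First, we will establish how much product each nicotinamide represents by measuring both in one repeat time course, quantifying peptide by calibrated HPLC. With f defined as product divided by control-subtracted nicotinamide, percent conversion equals 100 × f × net nicotinamide / 250 µM.

This is necessary because HMG peptide, unlike its acetyl counterpart, drives substantial NAD⁺ hydrolysis by Sirt4 without being converted. Controls lacking peptide never show that activity. We anticipate f near 0.4, which would turn an apparent 25% conversion into 10%. That expectation is tentative, and our measured value will replace it.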